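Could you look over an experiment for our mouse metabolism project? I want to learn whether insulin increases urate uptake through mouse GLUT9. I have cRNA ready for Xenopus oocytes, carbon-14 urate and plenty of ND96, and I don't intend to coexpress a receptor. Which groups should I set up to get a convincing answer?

The customary test uses ND96 alone, which can miss a response. Human GLUT9a appears insensitive there, although insulin roughly triples its uptake without K⁺. Whether mouse GLUT9 behaves likewise needs testing.

Divide one batch between ND96 and ND96 with NaCl replacing KCl, each with and without 1 μM insulin, and subtract matched water-injected controls. Baselines may shift, so report increments and ratios for both. Accept a double negative only if uptake exceeds background, is linear with time, and human GLUT9a responds in that batch without K⁺. Otherwise, adopt the buffer with clearer stimulation, keeping ND96 if they tie.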